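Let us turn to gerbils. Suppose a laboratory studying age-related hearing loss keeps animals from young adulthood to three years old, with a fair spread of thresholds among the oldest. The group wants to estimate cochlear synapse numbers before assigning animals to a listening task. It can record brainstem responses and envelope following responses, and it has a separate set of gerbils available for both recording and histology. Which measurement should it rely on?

The standard move is to measure brainstem wave 1 at 80 dB SPL so that weak outer hair cells matter less, but this can sacrifice predictive accuracy. In mice with widespread synapse loss, amplitude at 60 dB SPL is the better guide, even with uneven thresholds. It has about a fifth less error, outperforms growth slopes, and does about as well as the best envelope following response. One possible reason is that loud tones draw in remote parts of the cochlea.

Whether this carries over to gerbils needs checking, so here is what you do. In the histology set, record at 60, 70 and 80, with enough averaging to resolve the smallest responses. For each level, fit synapses = b0 + b1 × amplitude at the matching cochlear place, using fresh gerbil coefficients. Cross-validate by animal, selecting the level inside each training set, and make sure you beat both the mean count and otoacoustic emissions alone. Only then compare against an emissions-adjusted envelope response. Otherwise, its apparent superiority may just reflect how loudly you played the tone pips.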